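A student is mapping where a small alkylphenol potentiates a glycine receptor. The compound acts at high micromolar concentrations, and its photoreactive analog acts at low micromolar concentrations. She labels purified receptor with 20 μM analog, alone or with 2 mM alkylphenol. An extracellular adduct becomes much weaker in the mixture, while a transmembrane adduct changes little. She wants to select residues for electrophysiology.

The analog is far more potent than its parent, which hints that it binds more tightly.

**Does the persistent adduct exclude the transmembrane site?** No, that site is unresolved. With free probe P, free parent L and dissociation constants Kp and KL, simple competition leaves a fraction (1 + P/Kp)/(1 + P/Kp + L/KL) of the labeling. If Kp were 2 μM and KL were 500 μM, a real site would keep 11/15, or about three quarters, despite the 100-fold excess.

**How should she rank the two sites?** She should titrate the analog, looking for early labeling that plateaus, and replicate the competition with minimal probe. If both sites saturate early, the protected one leads, unless its domain proves dispensable for potentiation. The other advances with independent structural or functional support, which matters because unprotected labeling can also be probe-specific.

**Which residues should she change?** She should mutate the pocket lining found by docking both ligands in the potentiated conformation, allowing one or two helical turns from the adduct. Each mutant needs measurements of its baseline glycine response and its potentiation.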